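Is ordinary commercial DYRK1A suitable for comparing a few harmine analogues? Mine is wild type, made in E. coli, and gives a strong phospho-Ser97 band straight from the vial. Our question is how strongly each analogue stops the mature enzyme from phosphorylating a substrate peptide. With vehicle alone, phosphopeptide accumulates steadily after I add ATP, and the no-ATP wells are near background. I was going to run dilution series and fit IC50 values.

Yes, use the enzyme you bought. You are measuring peptide phosphorylation by mature kinase, which happens over and over, and your controls already show a usable response. The phosphate on Ser97 is expected and isn't part of your readout.

The preparation would matter if you wanted to inhibit the formation of p-Ser97 itself. That occurs once as DYRK1A folds, and assaying it with purified protein calls for a Y319E or Y319D mutant expressed at around 6 °C. Your question concerns the finished enzyme, for which wild type is the right material, with no phosphatase treatment.

Pick an enzyme amount and reaction time that keep product formation linear. Hold peptide, ATP and DMSO constant across wells, preincubate with each analogue, and start with ATP. Subtract the no-ATP background, express each value as a fraction of the background-corrected vehicle value, and fit a four-parameter logistic curve. Include harmine as a reference and repeat on separate days. State your ATP concentration, since it affects the IC50 of competitive inhibitors, and describe the results as potency against mature DYRK1A.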